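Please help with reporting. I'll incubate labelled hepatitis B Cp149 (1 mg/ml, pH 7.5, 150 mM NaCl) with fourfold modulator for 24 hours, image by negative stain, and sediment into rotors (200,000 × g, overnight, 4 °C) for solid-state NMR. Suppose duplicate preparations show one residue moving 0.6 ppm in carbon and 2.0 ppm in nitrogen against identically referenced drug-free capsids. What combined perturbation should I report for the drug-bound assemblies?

A Cp149 dimer first spends a day at roughly 30 micromolar with excess modulator, ample time to bind and assemble. One aliquot is then stained, while the rest is chilled, spun and packed into a hydrated sediment.

The spin is where the measured assemblies might part company with the imaged ones. They experience little shear, pressures of roughly tens of megapascals, and cold that somewhat weakens their hydrophobic contacts. However, each subunit is held by several neighbours, modulators generally strengthen those contacts, and the rising concentration favours assembly. The drug remains in the surrounding liquid throughout, so no wash strips it away. Large open assemblies might flatten, but changing this peak would require most subunits to adopt a different local environment, which is unlikely. Any freed dimers would also sediment poorly and contribute little signal.

The shifts can therefore be attributed to the drug-bound assemblies. Scaling nitrogen by 0.4, approximately the nitrogen-to-carbon gyromagnetic ratio, gives √[0.6² + (0.4 × 2.0)²] = 1.0 ppm. Report a combined perturbation of 1.0 ppm with the formula and both individual shifts, since weighting and averaging conventions vary. It may reflect direct contact or a drug-induced conformational change.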